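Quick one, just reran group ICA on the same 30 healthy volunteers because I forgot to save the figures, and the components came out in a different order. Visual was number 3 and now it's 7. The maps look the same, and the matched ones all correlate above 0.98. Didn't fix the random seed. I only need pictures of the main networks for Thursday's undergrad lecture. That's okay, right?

Yes, that's fine. ICA starts from a random initialisation and its components have no inherent order, so the numbering can change between runs. Correlations above 0.98 mean you've recovered the same networks.

Go ahead and make the pictures from this run, labelling them by network name. Visual, sensorimotor, auditory, default mode and frontoparietal make a good teaching set, and a threshold around z = 3, raised if they look cluttered, usually works on a slide. Save the maps alongside the figures so you can redraw them without rerunning.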